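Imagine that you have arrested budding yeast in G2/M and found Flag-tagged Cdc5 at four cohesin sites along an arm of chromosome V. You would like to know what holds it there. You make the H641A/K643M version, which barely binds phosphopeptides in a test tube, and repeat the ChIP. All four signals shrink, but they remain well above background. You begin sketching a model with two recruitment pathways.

Before you draw that second arrow, ask what you actually broke. You removed the pincer that grips phosphate, but the cleft that holds the peptide is still there. Expect such a protein to keep roughly 50–70% of its signal, even though recruitment depends almost entirely on the polo-box and on phosphorylatable serines in Scc1.

So add W517F to your mutant, or make W517F/V518A/L530A. Grow the cells with a repressible wild-type gene, switch it off, check protein levels, and measure again. Only signal that survives this test argues for another pathway.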